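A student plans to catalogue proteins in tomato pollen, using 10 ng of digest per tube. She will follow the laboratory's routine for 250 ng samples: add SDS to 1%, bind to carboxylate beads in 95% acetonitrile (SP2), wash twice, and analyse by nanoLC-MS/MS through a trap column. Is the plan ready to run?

Notice that the analyte has shrunk twenty-five-fold while the additive has stayed constant. Purification is rarely complete, and what remains can mask a small signal. An RNA-binding protein, for example, can retain bacterial RNA through gel purification and then seem to bind DNA poorly, probably because its binding surface is occupied.

The likely stowaway here is SDS. The student would obtain a short protein list and might mistake it for a simple proteome.

The plan therefore needs changing. Although SP2 copes with 5% SDS at 250 ng, just 1% at 10 ng broadens peaks and costs about three quarters of identifications. She should use mixed-length polyethylene glycol (PEG) as the carrier instead, which can give more identifications than even unprocessed digest. A 2% stock contains equal parts PEG 200, 400, 600, 3000, 4000 and 8000, and 0.75 µL in 14.25 µL of digest gives 0.1%. She should add it before the beads, retain the trap, and drop to 0.01% if a triplicate comparison shows equal benefit.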